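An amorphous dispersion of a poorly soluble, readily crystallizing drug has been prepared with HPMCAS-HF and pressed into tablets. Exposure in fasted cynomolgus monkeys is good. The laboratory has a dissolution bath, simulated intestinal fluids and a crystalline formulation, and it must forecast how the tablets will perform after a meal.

**1. Most people would start with standard FeSSIF-V2 alone. What does that miss?**

Its pH is 5.8, whereas fed monkey intestines span roughly 5–6. HPMCAS-HF scarcely dissolves at the lower end.

**2. What works better?**

Compare both formulations at pH 5.0, 5.5, 5.8 and 6.0, and examine leftover solids microscopically.

**3. How is the result read?**

Lost supersaturation at 5.0–5.5, with crystals in the matrix and an unchanged control, suggests reduced, much later absorption with food. This link rests on little animal evidence, so confirm it by dosing fed and fasted.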